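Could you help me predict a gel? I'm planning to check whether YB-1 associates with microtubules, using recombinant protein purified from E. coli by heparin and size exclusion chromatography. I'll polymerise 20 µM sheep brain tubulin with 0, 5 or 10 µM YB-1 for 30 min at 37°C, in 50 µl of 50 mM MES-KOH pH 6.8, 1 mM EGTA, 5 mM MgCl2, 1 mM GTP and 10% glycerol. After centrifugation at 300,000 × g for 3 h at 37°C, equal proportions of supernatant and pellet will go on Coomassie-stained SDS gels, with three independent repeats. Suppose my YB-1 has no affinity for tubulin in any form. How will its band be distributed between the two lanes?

Expect most of the YB-1 in the pellet lane, even with no affinity for tubulin, because this spin is strong enough to sediment the free protein.

A 36 kDa, largely disordered monomer should sediment at roughly 2 to 3 S, and warming to 37°C about cancels the extra viscosity from the glycerol. At 300,000 × g for 3 hours, it would travel roughly 6 to 10 mm, whereas 50 µl stands only a few millimetres deep. Any oligomers will move faster. Some protein will remix as you remove the supernatant, so the exact split will depend on handling. Unpolymerised tubulin will also sediment, making the result look convincingly like binding.

Preclear the YB-1, then pellet the microtubules at about 25,000 to 50,000 × g for 10 to 20 minutes at 37°C, ideally through a warm glycerol cushion. Include YB-1 without tubulin at both concentrations. A nonbinder should then stay in the supernatant. Check that your gel resolves the two proteins, since YB-1 migrates near 50 kDa, close to tubulin.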